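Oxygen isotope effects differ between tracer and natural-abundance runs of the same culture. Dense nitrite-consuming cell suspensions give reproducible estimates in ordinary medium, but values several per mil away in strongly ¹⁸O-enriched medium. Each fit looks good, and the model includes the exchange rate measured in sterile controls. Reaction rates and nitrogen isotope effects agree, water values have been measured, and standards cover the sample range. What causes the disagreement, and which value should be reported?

The likeliest cause is cell-catalysed oxygen exchange between nitrite and water, which sterile controls miss. The fit absorbs it into the isotope effect, especially in enriched water, while rates and nitrogen isotopes remain unaffected.

To confirm, compare about four water enrichments in triplicate at matched nitrite consumption. Nitrite δ¹⁸O should depend on water δ¹⁸O more strongly than sterile exchange predicts. If it doesn't, check for delta approximations by refitting with isotope amounts, then check storage exchange using standards in enriched medium.

Add a biological exchange term, fit each bottle separately and plot the estimates against water δ¹⁸O. A true isotope effect is independent of the water, and pooling would hide any drift. If drift persists, refit at several fixed, common exchange rates, though this may not remove it.

Report a joint estimate with its uncertainty and exchange rate only if no trend remains. Otherwise, report the natural-abundance value as an apparent isotope effect, stating the water δ¹⁸O, because exchange can bias it too. Give the range across waters as model uncertainty.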